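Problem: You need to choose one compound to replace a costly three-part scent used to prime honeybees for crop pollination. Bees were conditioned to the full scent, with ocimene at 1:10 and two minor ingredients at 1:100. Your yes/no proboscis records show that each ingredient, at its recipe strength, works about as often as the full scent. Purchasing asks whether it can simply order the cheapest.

Action: Retest before ordering. Concentrated odours can trigger extension even when barely learnt, so the tie may reflect a ceiling in the score. Train fresh bees on the full scent and present every ingredient at 1:1000, tenfold below the weakest recipe strength. Confirm in other bees that each is learnable and distinguishable at that dilution. Shortlist whichever keeps its response closest to that of the full scent. This level is not widely validated, so dilute further if all responses stay high, or less if all disappear.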